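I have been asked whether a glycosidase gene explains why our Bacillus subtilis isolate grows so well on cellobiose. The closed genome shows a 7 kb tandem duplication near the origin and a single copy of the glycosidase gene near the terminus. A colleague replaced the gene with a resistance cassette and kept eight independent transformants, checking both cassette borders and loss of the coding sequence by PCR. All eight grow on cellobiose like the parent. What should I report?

Unchanged transformants can mislead when the target has identical tandem copies. The cassette may be recovered almost entirely in one copy while the other keeps driving the phenotype, so each insertion has to be assigned to a copy. This gene, however, occurs once, far from the duplication, and PCR shows that it is gone. The ordinary reading holds. I will compare the replicate growth curves with the parent's and report that the gene is dispensable for growth on cellobiose under these conditions, within the precision of our assay.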